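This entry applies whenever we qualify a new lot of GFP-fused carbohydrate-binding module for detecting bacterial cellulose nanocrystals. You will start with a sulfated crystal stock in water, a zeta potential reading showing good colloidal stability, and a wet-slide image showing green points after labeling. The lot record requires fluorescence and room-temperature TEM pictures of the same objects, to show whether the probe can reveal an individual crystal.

Always set the crystals in gelatin before taking either picture. Even a stable suspension can shift and clump while drying on a grid, which breaks the link between the images. Drying first costs much of the GFP signal.

1. Incubate crystals at 0.002 mg/mL with probe at 0.05 mg/mL for 30 minutes at room temperature. The low crystal concentration limits overlap.
2. Mix 1:1 by mass with 2% food-grade gelatin, using about 50 µL of each. This is the essential step, because the resulting 1% gelatin keeps crystals apart, fluorescent and fixed in position while leaving them visible in TEM.
3. Keep the tube at 45 °C for 15 minutes so that the gelatin blends evenly, then bring it to room temperature.
4. Pipette 5 µL onto a Formvar/carbon finder grid, allow 2 minutes for settling, and blot. Excess material reduces TEM contrast.
5. Collect widefield images promptly with a GFP or FITC filter, using 10× for the map and a 40×/0.95 air objective for spots. Light goes first because electrons damage the sample.
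6. Log landmarks and pick spots inside the openings, since the bars can contribute background.
7. Let the grid dry and find those spots in TEM. Do not rinse or stain it, as added liquid could free the crystals.
8. Verify the arrangement of neighbors, then count crystals in TEM. Fluorescence cannot separate objects closer than about 200 nm.
9. Run a gelatin-only blank to check background. Take dimensions from a separate, negatively stained grid without gelatin, because crystals may appear longer in gelatin.

If spots overlap, repeat with fewer crystals. If contrast is weak, blot more thoroughly. Support for this procedure is limited and residual movement has not been quantified, so never skip step 8. A match shows that an individual crystal is detectable, but does not tell you what fraction is detected.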